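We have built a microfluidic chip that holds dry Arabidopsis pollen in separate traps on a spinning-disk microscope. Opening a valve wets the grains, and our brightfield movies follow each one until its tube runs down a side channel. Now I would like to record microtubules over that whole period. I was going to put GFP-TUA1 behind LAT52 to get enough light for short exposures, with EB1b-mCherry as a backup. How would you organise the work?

Change the reporter before making plants. In Arabidopsis grains, tubulin fusions mostly give a diffuse glow, even when pollen isoforms are expressed from native promoters in their own mutants. Neither a strong promoter nor your spinning disk is likely to rescue that, and EB1 fusions fail too.

1. Clone LAT52::mCherry-MBD into pCAMBIA1300, placing mCherry at the N-terminus of the MAP4 microtubule-binding domain. This labels grains as well as tubes. Check the domain's origin before ordering, since conventional MAP4 is mammalian but the pollen marker was described as Arabidopsis-derived.
2. Transform wild-type plants, select moderate expressers with filaments at both stages, and make them homozygous.
3. Compare both stages with wild-type pollen stained for β-tubulin, and discard lines with extra bundling. Results elsewhere have been mixed, so this check matters.
4. Confirm that germination, growth rate and fertility are normal, as expected at moderate expression. This cannot replace staining, because tubes elongate almost normally without microtubules.
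5. Start recording before opening the valve. Dry grains normally look diffuse, and faint filaments should emerge one to two minutes after wetting.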